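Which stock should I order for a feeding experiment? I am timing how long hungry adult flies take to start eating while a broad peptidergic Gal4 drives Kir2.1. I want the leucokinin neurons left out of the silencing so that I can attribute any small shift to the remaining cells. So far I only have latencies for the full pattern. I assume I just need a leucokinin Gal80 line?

It is a candidate, but protection requires enough Gal80 to block your Gal4 in each cell, and a matching name cannot promise that. A co-expressed gene's promoter may do better. List what else each group of leucokinin cells expresses, and get the available Gal80 lines for those genes too. Combine each with your own driver and UAS-mCD8-GFP, then stain adults for GFP and leucokinin. Choose the line that leaves the relevant peptide-positive cells dark and your targets bright. Inspect both brain and nerve cord, because a substitute may miss some groups.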